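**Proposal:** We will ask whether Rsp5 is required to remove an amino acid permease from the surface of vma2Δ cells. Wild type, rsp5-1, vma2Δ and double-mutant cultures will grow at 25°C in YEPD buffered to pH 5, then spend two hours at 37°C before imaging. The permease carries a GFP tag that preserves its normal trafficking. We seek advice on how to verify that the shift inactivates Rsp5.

**Review:** Many readers would question the tag, but you specify one that leaves trafficking intact. The harder matter is validating a conditional switch in a medium selected for other reasons. Loss of growth is the customary evidence, yet it can vary with the medium, and growth need not track every function of a protein.

If you validate by plating rsp5-1 on your medium at 37°C, it will grow, and you might abandon a usable allele. Validating on ordinary YEPD would tell you about conditions that your cells never experience.

Buffered pH 5 YEPD suppresses the growth defect of rsp5-1, for reasons not yet known, while the vma double mutant still grows very poorly at 37°C. Document this by spotting all four strains on buffered and unbuffered plates at both temperatures. Then test function directly: after the two-hour shift in pH 5 medium, measure ubiquitination of an established Rsp5 substrate in the double mutant and in vma2Δ shifted alongside it. Successful inactivation should reduce the signal in the double mutant. Include FM 4-64 uptake in both strains, so that retained permease can be distinguished from a general block in endocytosis.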